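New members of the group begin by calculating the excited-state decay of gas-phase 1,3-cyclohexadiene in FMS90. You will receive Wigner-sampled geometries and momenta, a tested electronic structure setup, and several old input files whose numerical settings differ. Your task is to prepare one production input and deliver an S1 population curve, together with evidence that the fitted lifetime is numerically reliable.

1. **Enter 0.5 for omax.** A child's absolute overlap with its parent must exceed omax at spawning, yet its overlaps with existing functions must fall below omax after back-propagation. Turning it up therefore cannot converge the basis. Both 0.9 and 0.1 can discard useful children and lengthen the lifetime, so exclude such runs from error bars.
2. **Rerun identical initial conditions at 0.4 and 0.6.** This window has limited empirical support, and conserved norm and energy cannot expose missing children. If the curves separate, count successful spawns and find which test blocks the others.
3. **Place csthresh where coupling peaks begin.** Locate them by plotting coupling magnitudes from a few low-threshold pilots. This setting can change the answer most, and lowering it does give convergence.
4. **Use a poptospawn of 0.01 or less.** Above roughly 0.1, population can become stranded on S1.
5. **Leave the optimized widths and other defaults alone.** Changing the widths can shift populations appreciably.
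6. **Describe agreeing curves as stable.** Claiming accuracy takes a comparison with exact quantum dynamics.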